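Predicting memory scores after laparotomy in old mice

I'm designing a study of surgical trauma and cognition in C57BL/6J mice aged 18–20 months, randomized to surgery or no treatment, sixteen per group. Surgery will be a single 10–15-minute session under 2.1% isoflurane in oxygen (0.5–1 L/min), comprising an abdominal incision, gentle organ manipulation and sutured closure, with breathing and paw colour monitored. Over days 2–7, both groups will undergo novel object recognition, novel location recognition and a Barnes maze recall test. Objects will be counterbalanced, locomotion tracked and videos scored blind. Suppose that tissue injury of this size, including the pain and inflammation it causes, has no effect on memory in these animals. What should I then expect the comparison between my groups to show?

Once we remove injury as a cause, the groups still differ by anaesthesia, so let's size that up. In old mice, 2.1% isoflurane is roughly 1.5 to 1.8 times the minimum alveolar concentration, giving about 0.3 to 0.5 MAC-hours. Concern about lasting cognitive effects mostly involves exposures lasting hours. We also clear most of the gas within minutes to an hour, while testing begins about two days later, so residual sedation is negligible.

Could oxygen or body heat run short? We supply 500 to 1,000 mL per minute to an animal breathing roughly 30 to 60, with breathing and colour watched, so sustained hypoxia is unlikely. Without warming, we might lose a few degrees in fifteen minutes. A heat pad is sensible, but such a brief dip is unlikely to impair memory days later.

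Under your assumption, we should expect essentially similar groups, with comparable object and location discrimination and Barnes recall, apart from sampling variation. Both may score modestly because of age. An anaesthesia-only group would formally separate the exposures, but we have little reason to predict a deficit from this short anaesthetic alone.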